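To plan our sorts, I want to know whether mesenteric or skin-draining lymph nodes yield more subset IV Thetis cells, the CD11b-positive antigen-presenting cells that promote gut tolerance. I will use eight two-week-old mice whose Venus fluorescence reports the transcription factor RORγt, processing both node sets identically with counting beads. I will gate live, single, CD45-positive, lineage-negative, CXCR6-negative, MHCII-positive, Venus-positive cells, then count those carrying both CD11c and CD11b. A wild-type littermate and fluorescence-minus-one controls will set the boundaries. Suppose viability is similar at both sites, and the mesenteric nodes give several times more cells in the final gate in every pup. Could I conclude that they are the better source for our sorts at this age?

Thetis cells appear in a wave during early life and decline around weaning, so their numbers are shifting at two weeks, and the two sites need not peak together. However, each pup supplies both node sets at the same moment, and the conclusion is restricted to that age. Eight pups all favoring the same site would occur by chance about once in 128 tries if neither site had an advantage.

Venus protein can outlast RORγt expression, so some cells might remain fluorescent after changing identity. The main RORγt-positive alternatives, T cells and group 3 innate lymphoid cells, are largely removed by the lineage and CXCR6 gates, and requiring both CD11c and CD11b narrows the population further. Ordinary dendritic cells and macrophages can carry both markers, but the wild-type control shows where their autofluorescence ends. To create a severalfold difference, any remaining contaminants would have to make up most of the mesenteric gate in every pup, and nothing described suggests that.

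Cells also continue to die, stick to plastic and alter their surface proteins during preparation. Identical handling and similar viability argue against a large difference in damage between sites. Beads correct for the fraction of each suspension acquired, although they cannot account for cells left in the tissue. That would matter for an exact census of the nodes, but a cell that is never released cannot be sorted either, so recovered cells are the relevant measure.

Finally, the mesenteric nodes are growing as the gut is colonized, and they could yield more simply because they contain more cells overall. This would weaken a claim of selective enrichment, but the question concerns how many cells each pup can supply, which the absolute counts answer directly.

Yes, that result would support concluding, with good confidence, that mesenteric nodes are the better source of subset IV Thetis cells for sorts at two weeks. The comparison can go ahead as planned.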